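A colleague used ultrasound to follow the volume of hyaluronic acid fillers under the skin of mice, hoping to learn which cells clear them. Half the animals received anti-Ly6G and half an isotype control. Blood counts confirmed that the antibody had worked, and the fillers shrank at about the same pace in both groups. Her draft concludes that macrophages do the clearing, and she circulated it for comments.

The conclusion does not follow. Neutrophils keep reaching implants even when blood counts collapse, and a few may supply enough oxidant. The draft should say that depleting circulating neutrophils did not appreciably change shrinkage and that their role is unresolved. Next, she should scan fillers in gp91phox-deficient mice, which lack the phagocyte oxidative burst, alongside matched controls. She should also irradiate normal mice, transplant stem cells and sample fillers during recovery. Persistence without the burst, plus shrinkage resuming as neutrophils return, would support a key neutrophil role, although neither test excludes macrophages.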